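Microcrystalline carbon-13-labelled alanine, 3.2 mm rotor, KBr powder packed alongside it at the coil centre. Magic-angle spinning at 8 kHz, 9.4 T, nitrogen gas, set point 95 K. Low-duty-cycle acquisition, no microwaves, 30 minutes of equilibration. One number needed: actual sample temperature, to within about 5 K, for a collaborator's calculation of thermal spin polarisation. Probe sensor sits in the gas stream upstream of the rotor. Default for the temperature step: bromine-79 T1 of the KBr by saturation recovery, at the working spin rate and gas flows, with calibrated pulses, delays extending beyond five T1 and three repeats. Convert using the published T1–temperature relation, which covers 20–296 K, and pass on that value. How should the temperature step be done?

I need 5 K at about 95 K, so first I want to know what that asks of the measurement. Bromine-79 in KBr relaxes through phonons modulating the quadrupolar coupling, and T1 here should be a little under a second, varying somewhat more steeply than the inverse square of temperature. A 5 K error therefore corresponds to a little over 10% in T1. With a strong bromine signal, calibrated pulses and delays beyond five T1, I expect a fit good to a few percent, or 1–2 K. Even if the rotor is 20 K above the set point, I remain well inside the calibration range with similar sensitivity.

The upstream sensor misses frictional heating and any warming by the bearing and drive gas. Those could easily exceed 5 K, but the KBr experiences them too, since I measure it inside the rotor at the working spin rate and flows.

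Could the KBr and alanine differ? They are adjacent at the coil centre. Taking a pessimistic powder diffusivity of 0.1 mm²/s, heat crosses a couple of millimetres in under a minute, against 30 minutes of equilibration. A persistent difference would need a local heat source or a steep gradient along the rotor. There are no microwaves, the duty cycle is low, and neither dry powder absorbs much radiofrequency power. Friction acts on the outside of the rotor, whose ceramic wall spreads the heat, so I expect little difference across such a short distance.

Could something else relax the bromine and mimic a warmer sample? The phonon mechanism is essentially independent of field, and 8 kHz spinning is far too slow to affect it. Impurity relaxation matters most when the intrinsic T1 becomes very long, at much lower temperatures, and no radical is involved here. Incomplete saturation mainly changes the starting amplitude, which the fit absorbs. Carbon-13 resonates nearby, but the gap is about 0.4 MHz, so the labelled alanine stays outside the bromine window.

Finally, thermal polarisation goes as 1/T in this regime, so a 2 K error passes on only about 2%. Nothing here threatens the tolerance. I will run the saturation recovery as planned, convert with the published relation and send the collaborator that temperature.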